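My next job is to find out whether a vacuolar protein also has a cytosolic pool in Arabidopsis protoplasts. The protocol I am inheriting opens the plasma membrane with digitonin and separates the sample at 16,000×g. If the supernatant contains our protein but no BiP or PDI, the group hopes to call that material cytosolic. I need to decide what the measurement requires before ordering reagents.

Clean ER markers won't settle this. In mammalian cells, such supernatants can contain small membranes whose cargo passes for cytosolic protein. In protoplasts that is a risk I need to test, so for now the band only caps the free protein extracted.

I'll respin at 100,000×g for 30 minutes at 4°C and compare equal cell equivalents of all fractions. Hsp90 should stay dissolved, with BiP and PDI absent. Mammalian work adds ERGIC-53 to track carryover, so I'll try a plant vesicle membrane marker in its place. If appreciable protein pellets, I'll count only the cleared supernatant.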